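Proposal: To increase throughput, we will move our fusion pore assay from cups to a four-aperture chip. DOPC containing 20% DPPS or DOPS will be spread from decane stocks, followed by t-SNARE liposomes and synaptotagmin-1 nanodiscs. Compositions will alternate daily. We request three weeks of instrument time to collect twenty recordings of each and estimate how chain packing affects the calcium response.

Review: The timetable treats two formulations as equally easy to deliver through one solvent. Where a component barely dissolves, preparations either fail or succeed with too little of it, so even the usable ones can mislead.

DPPS has this difficulty in decane, and a different instrument won't improve its solubility. The three weeks could go on broken membranes, or on recordings that misstate the effect of packing because the saturated lipid is scarce. Warming or chloroform premixing can't be relied on, and retreating to DOPS alone removes the variable of interest.

Please budget first for a pilot in which lipid arrives in water and decane comes last. In cups, 5 µL of a 30 mM suspension is mixed with 1 µL of t-SNARE liposomes and dried over the aperture for 60 minutes under vacuum. Buffer is added inside and pressed through to open the hole. The other chamber is then filled, and a brush with plain decane reseals the aperture.

This may not transfer to a chip, particularly if you can't push buffer through, so keep cups available. Use one method for both compositions, and book the main run once 0.5 mM free calcium stabilises synaptotagmin-1 pores in DOPS but not in DPPS, while still stabilising synaptotagmin-7 pores in DPPS.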